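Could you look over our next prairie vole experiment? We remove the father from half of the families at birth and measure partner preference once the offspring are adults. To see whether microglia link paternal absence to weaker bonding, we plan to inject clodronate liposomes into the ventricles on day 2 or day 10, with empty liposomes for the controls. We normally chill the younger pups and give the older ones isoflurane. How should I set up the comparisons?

Microglia swallow liposomes whether or not there is a drug inside. Your control pups therefore face a possible challenge to the very cells you are studying, on top of anesthesia and a needle. If bonding suffers only when paternal absence coincides with those insults, clodronate could give a convincing rescue of a problem that untouched fatherless voles never develop. This idea comes from sparse rat evidence and has not been demonstrated for behavior, so build in your own test.

First, and most importantly, put four treatments in both family types: no injection, saline, empty liposomes and clodronate. The step from no injection to saline reveals the procedure, and the step from saline to empty liposomes reveals the carrier.

Second, collect some brains roughly 24 hours after saline or empty liposomes at both ages. Count what percentage of microglia lack branches, as average branching may look unchanged. Take a shift in either direction seriously.

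Third, calculate the father-absent mean minus the father-present mean for each treatment and sex, allowing for shared families. Compare those differences using interaction contrasts with confidence intervals. If all three controls lose a similar amount of preference and clodronate reduces the loss, you have support for your hypothesis. If only empty-liposome voles lose it, suspect an interaction with the carrier. If saline voles lose it too but uninjected voles do not, suspect the procedure.

Fourth, use one anesthetic at both ages if you can, because your plan currently confounds it with age. Confirm that the paternal effect repeats across vehicle cohorts.

Fifth, track when microglia repopulate, and see whether depletion changes bonding in voles raised by both parents.

If your colony can supply only the liposome groups, describe any rescue as prevention of a deficit in voles given empty liposomes, and say that paternal absence alone may be insufficient to cause it.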